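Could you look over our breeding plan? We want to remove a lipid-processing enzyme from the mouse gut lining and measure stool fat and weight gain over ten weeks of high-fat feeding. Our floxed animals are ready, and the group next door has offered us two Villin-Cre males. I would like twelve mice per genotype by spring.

Most people borrow a driver and confirm deletion by PCR, but that band cannot reveal unrecombined crypts, which may absorb enough fat to hide your phenotype.

Ask which line those males are. With Lsd1, the Robine line, Tg(Vil1-cre)20Syr, gives patchy loss and healthy mice, while JAX 021504 gives complete loss, poor growth and diarrhea. Order 021504 and stain Swiss rolls from duodenum through colon in several pilot knockouts. Breed your cohort only when enzyme-positive crypts divided by total crypts approaches zero everywhere. Experience elsewhere is mixed, so let your own staining decide.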